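If you were supplying viral polymerase to cells while imaging hepatitis B core protein, you'd naturally assume that extra does no harm. But plentiful polymerase tends to keep core in the cytoplasm, possibly by drawing it into packaging complexes. Mutants that belong in the nucleus then resemble wild type.

The broader point is that when one member of a pair is oversupplied, location can reflect your dosing more than the biology.

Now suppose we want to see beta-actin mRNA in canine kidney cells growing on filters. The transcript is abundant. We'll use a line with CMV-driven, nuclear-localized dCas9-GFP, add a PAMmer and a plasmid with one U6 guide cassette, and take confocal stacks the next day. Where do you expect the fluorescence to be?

Our pair is dCas9 and guide, and dCas9 is the one supplied generously. The virus can't tell us where the surplus goes, but we know that unloaded dCas9 settles in nucleoli. So I suspect you'll see nuclear fluorescence, and mistake poor loading for poor targeting.

In human U2OS cells, this single-cassette design can give no cytoplasmic labeling, probably through guide shortage. So besides restraining one partner, boost the other. Put three to six complete guide cassettes on one plasmid, and lower dCas9 with an inducible promoter if you can. For these kidney cells, compare one, three and six copies. If I'm right, the cytoplasm should brighten as the nucleoli fade.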